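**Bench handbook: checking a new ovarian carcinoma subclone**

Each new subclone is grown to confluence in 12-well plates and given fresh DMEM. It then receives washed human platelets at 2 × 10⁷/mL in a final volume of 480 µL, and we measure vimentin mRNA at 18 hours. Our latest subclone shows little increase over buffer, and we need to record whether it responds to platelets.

Adding platelets directly is customary, but medium calcium can blunt induction, probably through premature platelet activation.

1. Repeat with 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, because evidence for any single dose is slim.
2. Add it immediately before platelets, so calcium is already bound. For 2 mM, roughly matching DMEM's calcium, use 9.6 µL of 100 mM stock.
3. Score the subclone at the dose giving maximal induction with unchanged baseline, attachment and TGF-β response. Avoid overshooting, since more than 3 mM can nearly abolish induction.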